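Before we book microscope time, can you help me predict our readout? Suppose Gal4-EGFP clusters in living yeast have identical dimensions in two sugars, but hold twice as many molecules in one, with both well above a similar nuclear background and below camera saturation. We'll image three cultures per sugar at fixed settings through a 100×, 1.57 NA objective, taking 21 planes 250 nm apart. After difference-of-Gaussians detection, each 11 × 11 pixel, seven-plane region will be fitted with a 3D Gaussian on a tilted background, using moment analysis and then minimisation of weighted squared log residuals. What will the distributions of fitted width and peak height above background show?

I start from the image being the cluster's shape blurred by the microscope's point spread function. Doubling the fluorophores within the same dimensions doubles that profile everywhere above background, without changing its shape.

I wonder whether the log residuals would compress the difference. They change how pixels are weighted, but the fitted amplitude remains in linear intensity units, so a doubled signal still needs a doubled amplitude. Might brighter spots seem wider? They would if I measured the area above a threshold, but a Gaussian fit separates width from height and background, and the moments only supply starting values. With both populations well above background, any bias should be small.

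Bleaching during the stack will dim clusters imaged later. At fixed settings and similar depths, though, both sugars lose the same fraction, which broadens the distributions while preserving their ratio as long as the spots stay detectable.

I therefore expect essentially overlapping width distributions, wider axially than laterally in both sugars, and peak heights above background shifted about twofold in the sugar with fuller clusters. The height distributions may overlap, but their medians, like those of integrated intensity, should differ by about a factor of two.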